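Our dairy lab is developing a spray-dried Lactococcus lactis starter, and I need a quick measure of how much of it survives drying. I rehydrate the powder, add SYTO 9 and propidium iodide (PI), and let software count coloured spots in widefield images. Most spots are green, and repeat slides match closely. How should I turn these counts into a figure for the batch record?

Enter the green fraction provisionally as an upper limit on survival, with red as a lower limit on damage. SYTO 9 can persist around a cell's periphery despite PI. An injured cell with apparently no nucleic acids left then shows a green ring and no red, and your software sees a normal green spot on every slide.

This is known mainly from qualitative images of ethanol-treated Staphylococcus aureus, and results elsewhere are inconsistent, so test whether it happens in your starter.

1. Examine dried, fresh and killed cells by structured illumination, keeping the channels separate and concentrating on whether green cells are filled.
2. Tally filled green cells lacking PI (I), cells red inside (R) and hollow green cells (H).
3. Record I/(I+R+H) as the intact fraction. If hollow and filled green cells are equally common, your present figure is double what it should be.
4. Note any red coating around green interiors. This suggests extracellular nucleic acids, and if it is common, neither limit applies.
5. Plate samples before and after drying, since a sound membrane does not guarantee growth.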